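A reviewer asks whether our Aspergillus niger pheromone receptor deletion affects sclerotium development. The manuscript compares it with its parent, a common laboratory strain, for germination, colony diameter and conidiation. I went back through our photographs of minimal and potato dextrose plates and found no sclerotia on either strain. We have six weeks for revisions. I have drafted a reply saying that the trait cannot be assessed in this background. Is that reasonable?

You can probably assess it well before your deadline. Your photographs cannot expose a defect because this background rarely forms sclerotia unaided, but it can make them abundantly on malt extract agar containing 1% (v/v) Triton X-100.

Pour those plates specially, with a detergent-free set for comparison. Avoid minimal or complete medium as the base, because Triton fails to induce on either. Spread 100 µL of a suspension at 250 conidia/mL, giving about 25 spores per plate (up to 100 is workable). Keep them at 30°C in constant lighting conditions for six days, then count sclerotia per well-separated colony with a stereomicroscope, paying attention to the edges. Check for latecomers on day 14.

Response varies and the evidence is only qualitative, so run parent and mutant together on one batch, about three separate times. Measure colony size on the detergent too. An empty mutant plate means something only when the mutant grew adequately and the parent produced sclerotia.

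Tell the reviewer you measured Triton-induced sclerotium formation, and draw no conclusion about mating or fertility.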